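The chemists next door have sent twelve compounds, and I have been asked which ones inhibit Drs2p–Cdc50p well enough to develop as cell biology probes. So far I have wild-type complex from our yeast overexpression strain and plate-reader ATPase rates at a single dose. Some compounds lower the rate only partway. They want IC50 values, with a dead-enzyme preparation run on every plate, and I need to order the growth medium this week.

Partial inhibition might reflect a second ATPase in the wells, so the IC50 values depend on a control with a realistic background. The obvious construct, D560N, is a poor bet. Removing the phosphorylated aspartate can make both Drs2p and Cdc50p scarce in the cells. I could run out of material, and contaminants that follow the complex would be scarce as well.

First, I will make E342Q, in the actuator domain's dephosphorylation motif, and plan around it. It holds on to Cdc50p and matches wild-type yield without the specific activity. I would need D560N only for an experiment requiring no phosphoenzyme.

Second, I will grow small mutant and wild-type cultures side by side and blot equal total membrane protein for each subunit. If both are already low, adjusting the column will not help.

Third, I will purify on a pilot scale and run eluates from equal culture volumes next to a wild-type dilution series. Equalising the ATPase loaded would erase the difference I am looking for.

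Fourth, I will calculate r = mutant complex per litre / wild-type complex per litre. The medium required is the wild-type volume divided by r, and an unmanageable answer means switching mutants. The evidence for poor yield is only qualitative, so r has to come from my pilot.

Fifth, I will assay each preparation at every dose with and without phosphatidylinositol-4-phosphate, always including phosphatidylserine, and fit the IC50 to the wild type's difference. Even a clean-looking preparation can contain another ATPase. I will compare backgrounds per volume of equivalently prepared eluate, because concentrating a scarce mutant to match wild type could raise its background by roughly 1/r.

Finally, I will require normal amounts of both subunits, similar background and no lipid stimulation, and confirm separately that the mutant cannot rescue a drs2 deletion strain. A compound that lowers only the background shared with E342Q will not go on the chemists' shortlist.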